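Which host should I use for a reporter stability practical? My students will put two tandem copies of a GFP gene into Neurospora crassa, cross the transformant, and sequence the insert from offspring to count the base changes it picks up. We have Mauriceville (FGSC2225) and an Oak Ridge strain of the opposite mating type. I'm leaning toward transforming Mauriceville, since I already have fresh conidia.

Transform Oak Ridge. The changes you want come from repeat-induced point mutation (RIP), which acts before the parental nuclei fuse. Mauriceville is a natural rid mutant, largely RIP-deficient, and a proficient mate doesn't rescue it, so your insert would probably emerge nearly unchanged. That is inferred from limited evidence on native repeats, and you could check by trying both hosts. Confirm your host's rid sequence and run a pilot cross before class. Report counts separately by host, because averaging in a deficient one would roughly halve the rate.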